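A genome assembler is meant to reconstruct everything on a chromosome. In bacteria with extreme GC content, however, assemblers that begin with short reads can omit whole gene clusters despite deep coverage. Library bias or collapsed repeats may be responsible, and genes that are present get reported missing.

A parasite survey has a similar duty to find whatever is there. Yet some primers designed for Hepatozoon, a reptile blood parasite, prefer its relatives. An animal carrying both can yield a clean sequence of the relative alone. The mechanisms differ, but both procedures lose particular sequences while producing convincing results.

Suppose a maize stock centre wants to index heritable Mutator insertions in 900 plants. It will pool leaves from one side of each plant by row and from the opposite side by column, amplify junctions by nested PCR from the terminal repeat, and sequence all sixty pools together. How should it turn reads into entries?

This too is an inventory of varied sequences taken through a selective step, so some will come out scarce or missing. Junctions correspond to the lost clusters and masked parasites. Their recovery differs enormously, probably owing to their repeats and flanks, and about a quarter of sites can be one-ended. Insisting on both ends or an ordinary count would leave real mutants unlisted.

Unlike those cases, this one needs no second technique for the initial calls, because each insertion's recovery is reproducible and the grid samples it twice. Combine the ends at one coordinate, normalise pool totals, and set a low threshold from unrelated pools. Enter sites that clear it in exactly one row and one column, from either end, and verify inheritance in progeny.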